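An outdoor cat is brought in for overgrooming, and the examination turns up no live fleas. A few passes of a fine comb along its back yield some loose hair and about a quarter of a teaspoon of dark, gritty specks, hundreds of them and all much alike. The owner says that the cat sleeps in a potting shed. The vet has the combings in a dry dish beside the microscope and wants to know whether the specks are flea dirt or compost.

The natural first step is a paraffin mount, and it is sound here. If a slide holds n faecal particles, each noticed independently with probability p, the chance of missing them all is (1 − p)ⁿ. With one or two particles this can be substantial, which is why trace searches also need half the sample tested on wet blotting paper. This cat supplies hundreds of similar specks, so if they are flea dirt, that chance becomes negligible. Mount a generous pinch, scan at ×40 total magnification and identify flea dirt by its dark red commas and rounded grains.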